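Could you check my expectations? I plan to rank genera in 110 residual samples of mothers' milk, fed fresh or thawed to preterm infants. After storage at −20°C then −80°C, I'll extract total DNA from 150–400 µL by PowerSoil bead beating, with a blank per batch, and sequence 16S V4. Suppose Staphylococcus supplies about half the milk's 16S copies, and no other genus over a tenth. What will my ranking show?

I start with the size of the lead. Staphylococcus supplies about half the 16S copies and its nearest rival at most a tenth, so something would have to favour another genus about fivefold to change first place.

Could extraction do that? Staphylococci have tough walls, and a gentle method could under-recover them, but bead beating is designed to open such cells. Standard V4 primers also amplify the genus well. Freezing may rupture some bacteria, but extracting total DNA from the milk should largely retain what they release. I would expect some shift in the percentages, though a fivefold one is unlikely.

I also wonder about reagent DNA, since these are small volumes of a sample that can be low in biomass. A single contaminant genus would need to supply roughly a third of all reads to overtake Staphylococcus. That could happen in an occasional sparse sample, but it is unlikely across 110, and your batch blanks should show which genera to suspect.

Then there are dead cells, particularly in thawed milk, whose DNA will be sequenced along with that of living ones. That would matter if you were estimating the live dose an infant receives. Your ranking concerns 16S abundance, however, and the supposed half already counts copies from both, so viability does not change it.

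I expect your ranking to put Staphylococcus clearly first, at somewhere around half the reads overall, with the other genera well behind at about a tenth or less. Individual samples will vary, and closely spaced genera further down may swap places. Your plan supports that result, reported as relative abundance of bacterial 16S DNA in the milk.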